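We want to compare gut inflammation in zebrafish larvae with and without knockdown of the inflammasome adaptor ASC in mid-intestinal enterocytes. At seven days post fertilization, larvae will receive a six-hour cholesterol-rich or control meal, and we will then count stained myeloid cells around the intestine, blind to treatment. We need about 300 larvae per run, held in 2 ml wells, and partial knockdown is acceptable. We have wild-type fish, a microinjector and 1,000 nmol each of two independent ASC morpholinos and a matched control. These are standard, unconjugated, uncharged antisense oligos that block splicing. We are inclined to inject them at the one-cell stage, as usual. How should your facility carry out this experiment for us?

An injection at the one-cell stage delivers a few nanograms, about half a picomole, which is then shared among a rapidly growing number of cells. Knockdown usually fades after three to five days, so it would probably be weak by day seven. Any remaining effect would also extend to the myeloid cells being counted, which use ASC themselves. Neither a positive nor a negative result could then be assigned to enterocytes.

Delivery through the gut lumen suits the question better. Gavage is possible with the microinjector, but 300 larvae at a minute or two each would take five to ten hours and risk injury that itself recruits myeloid cells. Larvae swallow their medium by day five, however, and specialised mid-intestinal enterocytes avidly take up luminal macromolecules by endocytosis. Morpholinos resist digestion and, at about 8 kDa, cross skin poorly. Immersion should therefore concentrate them in the desired cells. Escape from endosomes is inefficient, but prolonged exposure could plausibly give the partial knockdown required.

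Supply might seem to rule out bathing, yet a 2 ml well at 20 µM needs only 40 nmol. Three oligos and two meals make six groups of fifty larvae. At about seventeen larvae per well, each oligo needs six wells, or 240 nmol per run. Provided each stock, including the control, is 1,000 nmol, that covers a pilot and three full runs.

The facility should therefore immerse the larvae in about 20 µM morpholino from day five to day seven, then give the six-hour meal and count blind, treating wells as the replicates. Selective uptake is likely, but the depth of knockdown is less certain, particularly if existing ASC protein turns over slowly. A small pilot should first confirm altered splicing and reduced ASC protein in dissected mid-intestines, with the rest of the body unaffected. If it does, agreement between the two morpholinos in the full runs would be good evidence of a role for enterocyte ASC.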